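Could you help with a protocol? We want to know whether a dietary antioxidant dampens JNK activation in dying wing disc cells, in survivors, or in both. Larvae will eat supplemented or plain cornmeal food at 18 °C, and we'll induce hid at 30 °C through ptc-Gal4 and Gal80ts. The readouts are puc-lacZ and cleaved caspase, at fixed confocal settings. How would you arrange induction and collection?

Notice that you'll be interpreting dimness in cells that have another reason to be dim. Severe injury can strip a cell of a marker, whatever that marker was meant to tell you. In cultured mouse inner ear, high doses of cisplatin nearly erase the protein used to identify hair cells, probably by blocking its synthesis, so cells that are still present get recorded as lost.

Your equivalent is puc-lacZ, which dwindles in late apoptotic cells, probably owing to the death process. With 16 h of induction plus recovery, dying cells would be faint even on plain food. You could miss the antioxidant's effect on them and decide that it acts only on survivors.

I'd shift for just 6 h, return the vials to 18 °C for 6 h, and then dissect. On plain food, that gives signal in both populations. The wait matters, because the reporter is slow and has hardly moved when the pulse ends. Include shifted larvae without hid on each diet. If plain-food discs with hid show caspase but no induction, lengthen recovery, and if only their survivors stain, shorten the pulse.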